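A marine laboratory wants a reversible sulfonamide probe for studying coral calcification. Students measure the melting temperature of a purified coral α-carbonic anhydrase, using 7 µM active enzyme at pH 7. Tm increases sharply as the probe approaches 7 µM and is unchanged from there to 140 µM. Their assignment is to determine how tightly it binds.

**Which measurements should determine Kd?**

Anchor the ligand-depletion model at the probe-free Tm and the 7 µM point, where 1:1 saturation occurs.

**Why exclude the higher doses?**

Equilibrium models predict continuing stabilization, yet picomolar ligands may plateau, perhaps owing to sluggish dissociation. Including the plateau therefore underestimates affinity.

**How can this sparsely validated approach be checked?**

Repeat at pH 5 to reduce affinity. Convert both results to intrinsic Kd values using the pKa values of the probe and zinc-bound water. Agreement within about twofold supports the estimate, while disagreement leaves it unconfirmed.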